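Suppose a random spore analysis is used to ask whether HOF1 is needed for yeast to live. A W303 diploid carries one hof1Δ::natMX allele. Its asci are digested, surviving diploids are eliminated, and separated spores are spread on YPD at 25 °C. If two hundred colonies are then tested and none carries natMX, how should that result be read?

Calling HOF1 essential would mistake survival on one medium for survival in general. To see why, follow the spores onto the plate.

Meiosis supplies equal numbers of each genotype. Of N spores, N/2 are mutant and form colonies with probability m, and N/2 are wild type and do so with probability w. The expected counts are M = Nm/2 and W = Nw/2, so M/W estimates m/w.

Both probabilities belong to the particular medium and temperature. Finding M = 0 shows that m is near zero on YPD at 25 °C. Scoring more colonies sharpens that estimate but says nothing about another medium.

For W303 hof1Δ, the distinction is decisive. All the spores can die on YPD, yet most grow on synthetic glucose medium at the same temperature, through a mechanism that remains unknown.

Withhold the verdict of lethality. Spread fresh spores on supplemented synthetic plates with 2% glucose, allow up to a week at 25 °C, and recalculate M/W with the small colonies included. Keep the resulting mutants on that medium at 25 °C.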